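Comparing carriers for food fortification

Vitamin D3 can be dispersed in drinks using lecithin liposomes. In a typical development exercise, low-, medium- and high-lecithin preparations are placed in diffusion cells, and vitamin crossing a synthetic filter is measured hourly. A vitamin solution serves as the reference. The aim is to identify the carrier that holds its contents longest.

A quick ranking may mistake vitamin held by the filter for vitamin held by the carrier. Such retention also exaggerates the contrast with solution, so that contrast validates nothing. Even filters that pass dissolved vitamin equally can order liposomes differently.

Measure every preparation, particularly the high-lecithin one, in replicate on at least two materials of equal pore size. Compare root-time release slopes, lags (squared horizontal intercepts) and vitamin extracted from the spent filters. Slope ratios between filters that change with lecithin beyond scatter reveal interference. Exclude a filter that slows, delays and retains more.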